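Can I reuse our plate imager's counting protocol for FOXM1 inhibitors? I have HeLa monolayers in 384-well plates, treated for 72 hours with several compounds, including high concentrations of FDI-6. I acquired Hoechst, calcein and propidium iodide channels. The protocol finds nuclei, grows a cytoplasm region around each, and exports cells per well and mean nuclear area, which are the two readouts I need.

Make the calcein body your primary object, with nuclear seeding switched off. FDI-6 can leave cells without Hoechst-visible nuclei, and your dead-cell dye may miss them too, so the current protocol would silently discard them. Losses could reach about half, but evidence across compounds is thin, so count bodies by eye in some wells.

Next, detect DNA separately and link each piece to its surrounding body. Export total cells, including dead ones, and the fractions with fragmented or undetectable nuclei. Always show the undetectable fraction beside nuclear area, since that average excludes those cells.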